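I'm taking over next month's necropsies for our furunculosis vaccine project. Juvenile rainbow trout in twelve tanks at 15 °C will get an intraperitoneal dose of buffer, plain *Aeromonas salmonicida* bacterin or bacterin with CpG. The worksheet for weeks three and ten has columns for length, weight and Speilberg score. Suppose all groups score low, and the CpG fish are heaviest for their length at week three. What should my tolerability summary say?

A quick "no side effects, and the CpG fish are thriving" would mistake a reaction for good health. Three weeks after bacterin with CpG, most trout are distended with abdominal fluid, and its weight is probably what lifts their condition factor. I'd also overlook the single pigment spots that are common after plain bacterin. Low Speilberg scores only assure me of slight or absent adhesions.

So the worksheet has to grow. First I'll add columns for distension and for fluid on opening. Then I'll add one grade for pigment and another for adhesions, each running from 0 (none) to 3 (extensive), with a reminder to inspect the fat below the injection site.

I must protect the three-week sampling, because no distension will remain at ten. I'll also request uninjected fish to examine alongside the buffer group each time, since even buffer produces occasional late spots. A colleague can code the fish so that I work blind.

My summary will compare adhesions, pigment and fluid with controls at each date, and only then address tolerability.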